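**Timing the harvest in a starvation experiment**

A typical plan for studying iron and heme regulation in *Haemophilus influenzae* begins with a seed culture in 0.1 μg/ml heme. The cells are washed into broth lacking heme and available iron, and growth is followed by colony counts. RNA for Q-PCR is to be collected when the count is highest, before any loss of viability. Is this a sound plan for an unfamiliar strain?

Harvesting at the peak assumes that good counts mean good RNA. In some strains seeded this way, yields are already too erratic for Q-PCR by then, even when the later decline is modest. Seeding those strains in 2 μg/ml heme preserves viability and gives consistent transcript data.

Count every 30 minutes until at least 40 minutes beyond the last harvest. If counts fall, check the earlier samples for consistent yield and clear regulation against a replete control. Keep the low seed if they pass, and otherwise switch to 2 μg/ml.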